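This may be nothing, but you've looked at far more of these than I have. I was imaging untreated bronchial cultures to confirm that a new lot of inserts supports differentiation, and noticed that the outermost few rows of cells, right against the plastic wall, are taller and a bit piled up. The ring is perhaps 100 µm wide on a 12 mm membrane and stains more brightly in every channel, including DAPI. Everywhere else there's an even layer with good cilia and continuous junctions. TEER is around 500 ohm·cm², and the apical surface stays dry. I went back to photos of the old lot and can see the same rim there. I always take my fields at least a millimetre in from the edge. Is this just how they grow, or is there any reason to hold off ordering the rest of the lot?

That's just how they grow, and I'd order the rest of the lot. Cells commonly crowd and ride up where the membrane meets the wall, helped by the meniscus there. The thicker layer puts more material in the light path, which is why every channel is brighter, including DAPI.

The old lot had the same rim, and good cilia, continuous junctions, a dry surface and a TEER around 500 ohm·cm² show that the new one supports differentiation. The ring covers only about 3% of the membrane, and your fields are well clear of it, so keep imaging as you do. When you order, ask the supplier to confirm that you'll get the lot number you tested.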